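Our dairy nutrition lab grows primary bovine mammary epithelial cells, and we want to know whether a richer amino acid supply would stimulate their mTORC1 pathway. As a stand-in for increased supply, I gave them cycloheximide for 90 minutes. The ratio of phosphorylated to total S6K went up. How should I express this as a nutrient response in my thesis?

For now, report it as a response to translation inhibition. Besides sparing amino acids, cycloheximide can deplete NPRL2, a GATOR1 subunit that helps keep mTORC1 off. The human protein's half-life is roughly 15 minutes when tagged and overexpressed. Bovine turnover may differ, so follow NPRL2 with a validated antibody in any further drug experiments.

To answer your nutrition question, change the supply itself. Deprive the cultures of amino acids for 50 minutes, restore the full mixture for 10, and compare your ratio with mock-fed cells, keeping glucose and dialyzed serum equal.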